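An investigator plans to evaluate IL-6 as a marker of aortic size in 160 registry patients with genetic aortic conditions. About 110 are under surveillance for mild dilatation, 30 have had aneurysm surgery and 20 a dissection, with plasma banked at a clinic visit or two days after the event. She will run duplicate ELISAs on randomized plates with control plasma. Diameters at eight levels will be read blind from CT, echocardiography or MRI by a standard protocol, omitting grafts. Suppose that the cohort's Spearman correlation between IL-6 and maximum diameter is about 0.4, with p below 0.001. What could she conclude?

She could conclude that IL-6 and diameter are associated in this mixed cohort, but not that IL-6 is a marker of aortic size. The correlation could arise largely or entirely from who was sampled just after an acute event.

Aortic surgery and dissection both provoke strong inflammation. Two days afterwards, IL-6 is commonly tens to hundreds of pg/mL, compared with a few pg/mL in stable outpatients. Up to 50 of her 160 patients will therefore occupy the highest IL-6 ranks because of recent tissue injury. They are also likely to have larger aortas than the 110 with mild dilatation. Omitting grafts may lower the measured maximum in surgical patients, but dissected segments and any remaining aneurysmal aorta still count.

This effect is large enough to matter. As a rough calculation, if 50 patients ranked above the rest on both measures, the pooled Spearman coefficient would be about 0.65 even with no relationship within either group. Partial separation could easily give 0.4. Using ranks does not remove the clustering, and the small p value only indicates that the pooled association is unlikely to be chance. Randomized plates and blinded imaging make the measurements trustworthy, but cannot separate the effects of injury and size.

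She should plot IL-6 against diameter by clinical group and sampling time, then make the roughly 110 stable surveillance patients her primary analysis, accounting for age, body size and diagnosis. Their narrow diameter range will tend to weaken a true correlation, so she should report a confidence interval. To cover larger aortas, she needs plasma taken before elective surgery, paired with imaging from the same period. An association that persists in samples taken away from acute events would support IL-6 as a candidate size marker. If it disappears, recent surgery or dissection is the likelier explanation for the original result.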